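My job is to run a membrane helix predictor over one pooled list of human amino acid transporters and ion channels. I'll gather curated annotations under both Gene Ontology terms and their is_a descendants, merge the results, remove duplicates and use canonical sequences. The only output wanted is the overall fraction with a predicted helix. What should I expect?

I'm letting parent categories decide membership, so a wrongly attached child could bring in strangers with flawless records. GO has such a link: the 2025-03-16 release files glutamate-gated ion channels (GO:0004970) under amino acid transporters (GO:0015171). For a list of amino acid transporters alone, I'd compare the descendants with my definition and cut that branch first.

To shift my fraction, though, the link has to add a protein that wouldn't otherwise be there. These receptors really are ion channels, so my other query collects them legitimately. They may arrive twice, but after deduplication the list is identical with or without the bad link.

I'll merge and run as planned. I expect a large majority to have a predicted helix, with exceptions such as soluble channel subunits.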